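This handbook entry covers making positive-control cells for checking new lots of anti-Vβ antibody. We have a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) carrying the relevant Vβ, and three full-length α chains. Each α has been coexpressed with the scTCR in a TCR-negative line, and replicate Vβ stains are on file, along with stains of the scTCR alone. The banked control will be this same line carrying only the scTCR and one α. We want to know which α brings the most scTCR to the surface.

1. Compare the test cells with the cells you will finally use. A lone α overstates pairing when the scTCR is destined for T cells, where full-length β captures α and a supplied Cα competes for the scTCR. The banked line will contain neither competitor, so the existing stains measure the right thing and need no added mixtures.

2. Gate on live single cells and take the median Vβ fluorescence of each replicate. Vβ belongs only to the scTCR here, so it reports surface display directly.

3. Subtract the value for the scTCR alone from the value with each α. This removes staining that does not depend on the partner chain.

4. Rank the α chains by corrected signal, and compare the gaps with the spread between replicates. Treat gaps within that spread as ties, because they may not recur.

5. Bank the brightest combination and stain a thawed vial, since a control must keep its signal after storage. Record the result as surface display in this line, which is all that was tested.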